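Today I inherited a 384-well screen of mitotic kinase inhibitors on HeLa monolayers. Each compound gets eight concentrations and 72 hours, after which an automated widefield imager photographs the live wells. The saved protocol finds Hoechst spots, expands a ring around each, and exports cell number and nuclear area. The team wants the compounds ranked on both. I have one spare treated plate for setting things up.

Every object in that protocol begins as a Hoechst spot, and these compounds disturb nuclei. If a cell loses its signal, it gets no ring and is scored as lost. If its nucleus breaks apart, it may become several cells. Growing cells flat solves neither problem, and the ranking could end up reflecting staining. A dead-cell dye may not reveal the omissions, so I need objects that exist independently of DNA.

I'll stain the spare plate for 30 minutes in 2 µM calcein-AM and 4 µM ethidium homodimer-1, with 5 µg/mL Hoechst 33342 present for the final 8 minutes. A few treated wells will stay unstained to reveal fluorescent compounds. I'll acquire brightfield and several focal planes, since rounded cells sit higher.

The essential change is to make calcein bodies the primary objects, with no nuclear seeds or roundness requirement. I'll add ethidium-positive dead cells and flag bodies found only in brightfield. Each body gets a row, while unsplittable patches are reported as colonies, by number and size.

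Next I'll segment Hoechst on its own and link each piece to the body around it, recording piece count, summed area, and intact, fragmented or undetectable status. Bodies without signal stay in, with blank nuclear measurements. Background and vehicle cells at the same focal height will set the thresholds. The debris cutoff waits until I have seen treated fragments.

Each well then yields total cells, the fragmented fraction and f, the share of all cells lacking a detectable nucleus. Area applies to just 1 − f, so the ranking must display f too. Blinded hand counts should agree in every condition, and vehicle f should be near zero.

The evidence for signal loss rests on high-dose FDI-6, so I'll follow up any raised f with fixation and lamin staining. If nearly every body has one nucleus under every treatment, the saved protocol can stay.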